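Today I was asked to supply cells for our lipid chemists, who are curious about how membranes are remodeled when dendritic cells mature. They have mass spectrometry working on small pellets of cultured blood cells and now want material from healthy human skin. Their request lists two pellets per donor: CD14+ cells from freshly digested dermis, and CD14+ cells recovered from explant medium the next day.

Both pellets need to be non-autofluorescent CD14+CD1c+ cells. CD14 alone would put CD1c− macrophages into the fresh pellet, but hardly any into the second, because they stay in the dermis while the CD1c+ dendritic cells leave. Any lipid abundant in macrophages would seem to be lost during maturation. I will add CD1c to the sort and set a fluorescence-minus-one boundary for each preparation, keeping dim positives. Not every lab sees this division, so first I will digest a spent explant and check that the CD1c− cells really stayed behind.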